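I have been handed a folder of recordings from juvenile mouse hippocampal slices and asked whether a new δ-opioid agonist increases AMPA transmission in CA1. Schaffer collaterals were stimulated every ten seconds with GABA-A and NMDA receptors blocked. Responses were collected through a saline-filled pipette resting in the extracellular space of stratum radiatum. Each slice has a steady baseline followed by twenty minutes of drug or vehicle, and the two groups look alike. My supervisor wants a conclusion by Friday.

Could the recording itself have hidden an effect? That can happen in whole-cell work, where dialysis removes polyamines and enlarges AMPA currents even at −70 mV. Tianeptine and δ agonists seem to relieve polyamine block, independently of disinhibition, so a patch pipette needs 100 µM spermine to leave them something to do. Labs disagree on how widely this holds, and anyone patching should check by interleaving cells with and without it.

But this electrode sat outside the cells. Nothing was dialysed, the neurons kept their polyamines, and I have no reason to request a repeat with spermine.

I will do the ordinary analysis. I will measure initial field EPSP slopes, confirm that fibre volleys stayed steady, normalise each slice to its baseline and compare drug with vehicle at 10–20 minutes. If the groups match, I will report no detectable enhancement at this concentration, with a confidence interval.

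Disinhibition remains untested because inhibition was blocked throughout. Addressing it takes slices with and without GABA-A blockade, as would testing a µ agonist, whose direct action is disputed.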